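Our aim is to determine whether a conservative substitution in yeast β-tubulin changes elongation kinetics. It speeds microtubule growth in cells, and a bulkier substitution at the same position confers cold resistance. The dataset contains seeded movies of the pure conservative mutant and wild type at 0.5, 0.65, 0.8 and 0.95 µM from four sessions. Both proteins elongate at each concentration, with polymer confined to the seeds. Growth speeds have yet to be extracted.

The analysis will be a standard comparison at equal concentrations. Assembly-favoring tubulins sometimes nucleate or aggregate in solution across the wild-type range, which calls for a downward dilution series and, if that fails, a 1:1 blend. Here the mutant grows only from seeds throughout that range, so the existing movies are sufficient.

We will trace plus-end growth phases with sample identities hidden and calculate a mean speed for each chamber. For each protein and session, we will regress speed on concentration using v = kC − b and inspect the residuals for curvature.

The primary outcome will be the ratio of mutant to wild-type k, which estimates the relative apparent on-rate. Its confidence interval will use sessions as the independent units. Speed differences at each concentration will be secondary outcomes, and b/k will be reported as an extrapolated apparent critical concentration.

If the proteins are indistinguishable, we will report that along with the size of difference the data can exclude. Neither the cellular phenotype nor the bulkier substitution requires this purified mutant to grow faster.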